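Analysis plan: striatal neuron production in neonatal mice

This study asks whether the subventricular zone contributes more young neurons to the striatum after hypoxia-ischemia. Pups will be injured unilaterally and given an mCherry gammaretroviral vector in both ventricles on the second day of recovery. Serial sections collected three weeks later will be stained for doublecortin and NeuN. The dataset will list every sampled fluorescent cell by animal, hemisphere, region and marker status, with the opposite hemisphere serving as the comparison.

Fluorescent cells originate from precursors dividing at delivery, chiefly progenitors vulnerable to this insult. We therefore anticipate fewer on the injured side, even if the rare stem cells multiply. Because support comes from limited rat work, a 48-hour pilot will estimate R, the injured-to-contralateral ratio of labeled cells, and injured tissue collection will be scaled by 1/R. Neuronal percentages alone could mistake a shrunken denominator for regeneration. Our primary outcome will be endpoint striatal R, from matched sampling, multiplied by the corresponding ratio of neuronal fractions. Only values above one indicate more labeled neurons.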